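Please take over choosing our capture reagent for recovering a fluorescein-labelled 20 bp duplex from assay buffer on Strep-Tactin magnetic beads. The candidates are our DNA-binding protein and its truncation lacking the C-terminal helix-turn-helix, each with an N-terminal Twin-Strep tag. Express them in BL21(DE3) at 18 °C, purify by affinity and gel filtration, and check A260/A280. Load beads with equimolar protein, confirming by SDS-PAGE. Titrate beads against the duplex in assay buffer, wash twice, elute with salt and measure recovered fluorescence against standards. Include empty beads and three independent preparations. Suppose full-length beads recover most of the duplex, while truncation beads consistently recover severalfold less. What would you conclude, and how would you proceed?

The decision concerns which loaded bead returns more duplex from assay buffer, and the experiment measures that directly. What matters is whether anything could make the full-length protein appear useful when it is not.

Unequal loading could produce a severalfold gap, but equimolar input is confirmed on the beads by SDS-PAGE. Bacterial nucleic acid could block binding sites, although substantial carryover would raise A260/A280. Gel filtration removes large aggregates, empty beads reveal sticking to the support, and agreement across three preparations makes one bad batch unlikely. Both tags are N-terminal, so the attachment is comparable.

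Fluorescein responds to pH, salt and protein binding, but both samples are read after the same elution, with the protein expected to stay largely on the beads. A mismatch with the standards would therefore shift both recoveries together and would be unlikely to reverse the ranking. Nuclease contamination could release fluorescent fragments, but these should mostly wash away rather than mimic recovery of most of the input.

Some explanations do escape the controls. The truncation might be soluble but partly misfolded, dimerize poorly, lose DNA faster during the washes, or release it less readily in salt. These possibilities prevent a firm claim that the helix-turn-helix contacts the DNA directly, or that affinity falls by the same factor as recovery. Yet each would still leave the truncation as the poorer reagent in this procedure. Even if it retained some duplex after elution, there would be little to gain from rescuing it when the alternative already returns most of the material. Sequence specificity is also untested, but recovery from assay buffer does not require it.

The full-length protein is very likely the better capture reagent under these conditions, and the risk of a misleading ranking is low. Select it and go ahead with the planned capture, washes and salt elution unchanged.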